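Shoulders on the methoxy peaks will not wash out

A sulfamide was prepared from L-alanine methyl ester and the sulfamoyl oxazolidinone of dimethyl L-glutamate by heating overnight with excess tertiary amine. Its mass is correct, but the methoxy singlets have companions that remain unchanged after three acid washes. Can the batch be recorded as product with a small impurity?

No, suspect a diastereomer. Hot base can invert the α-centres, and neither washing nor mass distinguishes the products. Integrate the paired signals, confirming their identity by spiking with material made from D-alanine ester.

To remake it, heat one ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, at 60 °C for 24 hours, trapping the fumes. Combine the isolated crude chloride with its partner in ice-cold dichloromethane, add triethylamine last, and stir for 30 minutes at room temperature. The evidence is thin, so measure that batch's ratio too.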